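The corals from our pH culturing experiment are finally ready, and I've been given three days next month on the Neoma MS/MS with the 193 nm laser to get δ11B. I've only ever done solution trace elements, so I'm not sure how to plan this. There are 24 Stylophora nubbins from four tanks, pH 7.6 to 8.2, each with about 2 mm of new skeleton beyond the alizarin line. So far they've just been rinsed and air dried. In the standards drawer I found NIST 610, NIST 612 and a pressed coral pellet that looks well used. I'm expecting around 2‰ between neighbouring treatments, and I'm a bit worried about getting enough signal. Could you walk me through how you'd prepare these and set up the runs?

Signal should be adequate, since corals contain around 50 ppm boron, and typical precision of 0.5 to 1‰ will resolve your treatments with replication.

1. Remove tissue in dilute bleach (about 3% NaOCl) overnight, then rinse and sonicate in ultrapure water. Check on one nubbin that the stain survives.
2. Embed in epoxy, mixing tanks across mounts. Section along the growth axis, polish to 1 μm with diamond, sonicate again and photograph the alizarin lines.
3. Start with 80 μm spots, 10 Hz and 4 J/cm². Pre-ablate briefly, then collect 30 s of gas blank and 40 to 60 s of ablation. If signal is low, use 10¹³ Ω amplifiers if available.
4. Bracket every five to ten spots with NIST 612, which is closer to coral in boron content than 610. Use the same spot size and laser settings on glass, pellet and corals, even though they ablate at different rates. On this setup, carbonate δ11B can read high when its spot is wider than the glass's. If you need larger spots, enlarge them all together and recheck accuracy on the pellet.
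5. Run the pellet as an unknown, after finding its reference value and asking to resurface it. If it reads low, have the operator check that the mass filter is removing the scattered ion background near ¹⁰B.
6. Measure eight to ten spots per nubbin, avoiding epoxy, the stain and centres of calcification.

Spend day one on tuning and standards, day two on samples, and day three finishing and repeating. Keep unembedded offcuts for solution checks, and borrow a second carbonate standard now in case the pellet disappoints.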